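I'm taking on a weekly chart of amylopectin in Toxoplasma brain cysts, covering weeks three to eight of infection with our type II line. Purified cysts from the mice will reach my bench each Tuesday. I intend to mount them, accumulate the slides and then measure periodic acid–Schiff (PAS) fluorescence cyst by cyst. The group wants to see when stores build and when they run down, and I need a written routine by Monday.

Most people would reach first for methanol at −20 °C, reasoning that alcohol keeps a polysaccharide from washing out. That logic belongs to soluble glycogen, whereas amylopectin granules are insoluble. Cysts fixed and stored in methanol actually give fainter PAS fluorescence than cysts fixed in paraformaldehyde and kept in cold buffer. I'd still see the rise and fall, but at set thresholds more pixels would land in low bins and the stores would look smaller.

My routine will therefore be as follows. Each Tuesday I'll fix the mounted cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and move them to PBS at 4 °C. On staining day they'll have 5 minutes in 0.5% periodic acid, then 10 minutes in the dark in Schiff reagent diluted 1:10 with tap water. I'll image all weeks at the same unsaturated exposure.

What matters most is never changing preservation along the way. One methanol week could put a false trough in the chart. For the same reason, I won't fill a thin week with somebody's spare freezer slides.

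Is this sure to work? I can rely on the recipe to tell dim cysts from bright ones, and the weaker methanol signal is known from this sort of material, mouse brain cysts of one type II line at three to eight weeks. Its cause is unknown, however. Fixative, storage liquid and temperature all differ, and preparation or batch differences haven't been excluded. Nor can I promise that a long wait in PBS does no harm.

If I need to know what methanol costs in my hands, I'll split an amylopectin-rich preparation into replicate slides for both methods, store them equally long, stain and image them together, and weigh the difference in means against replicate variation. For the chart, all six weeks go through paraformaldehyde and into the fridge.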